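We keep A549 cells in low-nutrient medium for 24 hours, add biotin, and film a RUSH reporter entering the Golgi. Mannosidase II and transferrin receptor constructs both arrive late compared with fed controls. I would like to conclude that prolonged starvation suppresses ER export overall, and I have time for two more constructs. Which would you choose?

Choose a self-aggregating FKBP cargo and a SNAP knock-in at the ERGIC-53 locus. Further RUSH reporters would share biotin uptake and unhooking, which starvation might slow even when export is normal.

Release the FKBP cargo with 50 µM SLF ligand in each condition's medium and measure its Golgi arrival half-time. ERGIC-53 needs no trigger, so use the initial brightening rate of new peripheral puncta as an export proxy. Compare fed, 2-hour and 24-hour cells throughout. Conclude overall suppression only if both slow alongside RUSH. Otherwise, restrict your claim to the affected cargoes or assays.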